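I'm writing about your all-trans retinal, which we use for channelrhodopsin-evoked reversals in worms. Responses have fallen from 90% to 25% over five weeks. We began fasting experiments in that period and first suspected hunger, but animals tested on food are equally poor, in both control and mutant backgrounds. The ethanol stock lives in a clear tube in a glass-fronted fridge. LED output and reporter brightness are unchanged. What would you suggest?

The retinal has most likely degraded, since light isomerizes it and promotes oxidation, and a clear tube behind glass offers little protection. I'd replace both the stock and any plates made from it.

- Dissolve fresh powder at 100 mM in ethanol under dim light, and store small, foil-wrapped aliquots at −20 °C or below.
- Add it to the bacteria at your usual concentration, typically 100 to 500 µM. Keep plates dark and use them within a few days.
- Feed sibling worms overnight on fresh, old or no retinal, then test them together.

Recovery with fresh retinal alone confirms the cause. If both stocks fail, try an unopened vial, then thaw the strains. Repeat the affected fasting experiments, since declining retinal could have mimicked or hidden a hunger effect.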